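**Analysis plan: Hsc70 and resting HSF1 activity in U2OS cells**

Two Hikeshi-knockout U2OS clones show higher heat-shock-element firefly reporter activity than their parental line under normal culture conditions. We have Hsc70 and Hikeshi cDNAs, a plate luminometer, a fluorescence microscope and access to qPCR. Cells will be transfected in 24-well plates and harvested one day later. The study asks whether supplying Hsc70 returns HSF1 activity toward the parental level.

**Primary comparison.** We will compare GFP-Hsc70 carrying a classical nuclear localization signal with GFP alone. The signal is essential because it provides entry through importin-α/β. Untargeted Hsc70 remains largely cytoplasmic in knockouts, separated from HSF1 but free to act on its client, firefly luciferase. Light scales roughly with synthesis rate multiplied by active lifetime, so that construct could raise the reading and make a repressor look like an activator.

**Procedure.**

1. Nuclear, untargeted and export-tagged Hsc70 will each be tested at 0, 50, 100 and 200 ng, with total DNA held constant. Hikeshi re-expression will provide an independent rescue.
2. Localization will be imaged before lysis. A construct that fails to accumulate in nuclei will not count as a test of repression.
3. At each dose, background-subtracted reporter light will be divided by that of the identical firefly variant expressed constitutively in parallel wells. Renilla will not be substituted, since its chaperone dependence may differ.
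4. Constitutive cytoplasmic and nuclear luciferases will be assayed with and without added Hsc70. Retention will equal luminescence after two hours in 25 μg/ml cycloheximide divided by untreated luminescence.
5. HSPA1A, DNAJB1 and HSPH1 will be measured by qPCR, after confirming that they are well expressed. HSF1 knockdown will test their dependence on HSF1.

**Decision rules.** We will conclude repression only when light and endogenous transcripts both decline. Increased light with increased retention and steady transcripts will be read as evidence of enzyme stabilization. If transcripts also increase, we will consider true HSF1 activation.

**Limits.** The expected rise with cytoplasmic Hsc70 rests on GFP fusions in one knockout cell type, and stabilization has not been shown to cause it. Steps 1 and 4 will assess its size and basis here. Conclusions will not be extended to heat shock, intact import or other reporter enzymes.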